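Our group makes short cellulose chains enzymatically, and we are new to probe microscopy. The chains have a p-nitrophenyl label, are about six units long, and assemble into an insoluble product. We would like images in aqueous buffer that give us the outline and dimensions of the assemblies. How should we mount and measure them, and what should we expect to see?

The surface underneath matters most, and it should be bare, freshly cleaved mica. An aromatic label makes graphite an appealing option, but there the material shows up as compliant round patches with scan artefacts. They are nearly as tall as the stiff sheets seen on mica, which makes them easy to trust by mistake.

Cover about 1 cm² of mica with 60 µL of a 4 mg/mL suspension in water and let it dry in room air for 16 hours. Wash with deionised water, clear the drops with a soft flow of carbon dioxide, and apply a hydrophobic border. Once that has set, add 220 µL of 50 mM sodium acetate at pH 5.0. Scan in tapping mode with a soft, sharp tip and minimal force.

Expect lone sheets about 4 nm high among much taller piles. Profile only the lone ones. A reading of 8–10 nm suggests a double sheet or longer chains.

This advice rests on limited, mostly qualitative evidence, and the effect of drying is unknown. Rescan to confirm each outline, and describe your results as mica-bound, dried and rehydrated dimensions.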